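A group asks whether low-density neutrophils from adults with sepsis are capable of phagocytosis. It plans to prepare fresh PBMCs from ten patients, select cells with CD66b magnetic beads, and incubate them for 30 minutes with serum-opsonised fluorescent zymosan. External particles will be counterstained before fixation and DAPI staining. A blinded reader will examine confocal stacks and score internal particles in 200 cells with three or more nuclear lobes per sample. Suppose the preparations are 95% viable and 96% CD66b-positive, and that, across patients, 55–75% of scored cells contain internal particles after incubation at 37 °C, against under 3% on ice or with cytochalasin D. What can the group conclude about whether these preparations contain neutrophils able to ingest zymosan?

The claim at stake is that these preparations contain neutrophils able to ingest zymosan. That requires the particles to be truly inside cells, and those cells to be neutrophils.

Opsonised zymosan sticks readily to cell surfaces, so attachment is the first thing that could mislead. Here, however, external particles are counterstained before fixation, and confocal stacks show their position in depth. The fall from 55–75% to under 3% on ice or with cytochalasin D is also what active, actin-dependent engulfment predicts. If surface particles were routinely misread as internal, those controls should score much higher. Blinding makes reader expectation an unlikely explanation.

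Identity comes next, since PBMCs contain phagocytic monocytes, and eosinophils also carry CD66b. But the preparations are 96% CD66b-positive, and each scored cell must have at least three nuclear lobes. Monocytes should rarely meet that criterion, and eosinophils are usually bilobed, so neither plausibly accounts for uptake in most scored cells. With 95% viability, dying cells cannot reasonably explain it either.

Bead binding and handling could stimulate the cells and shift the percentage. That would matter for estimating their activity in the bloodstream, but it does not undermine a demonstration of capacity in the isolated preparations.

The lobe criterion does exclude band forms and earlier cells, which can be plentiful in the low-density fraction during sepsis. The percentage therefore belongs to the segmented cells alone. Even if every immature cell were inactive, though, the preparations would still contain phagocytic neutrophils. Likewise, healthy donors or normal-density cells would be needed only for a comparative claim.

The group can conclude that these preparations contain low-density neutrophils capable of ingesting serum-opsonised zymosan in vitro, with 55–75% of cells having three or more lobes doing so within 30 minutes. It should keep that denominator explicit when reporting the result. I am very confident in this reading, and no further experiment is needed to support it.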